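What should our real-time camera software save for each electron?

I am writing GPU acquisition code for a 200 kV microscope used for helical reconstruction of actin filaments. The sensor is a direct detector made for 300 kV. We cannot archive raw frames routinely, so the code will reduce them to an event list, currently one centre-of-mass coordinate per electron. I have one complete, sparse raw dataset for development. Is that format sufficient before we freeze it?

Add a pixel mask for events spanning five or more pixels. When rendering, deposit 1/N in each of the N masked pixels, and use sub-pixel centres of mass for everything smaller. Below the design voltage, more events have dim extensions, probably from backscatter, that bias the centre of mass. A lone coordinate makes that error permanent, whereas a flat footprint softens the resulting high-frequency noise.

If masks won't fit, store each large event's brightest pixel with a flag. Render those separately and, before summing, scale their Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS means noise power spectrum, and SNR is 2FSC/(1 − FSC), from half-map Fourier shell correlations at equal counts.

At 200 kV the benefit is modest, roughly a tenth more SNR at half Nyquist. Support comes from just one sensor model, so leave the cutoff configurable. Use your development data to reconstruct each event size with matched counts, segments and alignments, set the cutoff where FSC plunges, and compare the rules above it.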